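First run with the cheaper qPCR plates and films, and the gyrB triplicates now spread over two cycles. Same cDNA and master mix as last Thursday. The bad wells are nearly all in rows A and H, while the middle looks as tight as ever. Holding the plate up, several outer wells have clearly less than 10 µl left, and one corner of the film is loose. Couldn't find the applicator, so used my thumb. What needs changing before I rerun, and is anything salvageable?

The seal needs changing. Low volumes around the edge and a lifted corner mean evaporation, which concentrates the reactions and shifts their Cqs. The tight middle wells show that your cDNA and mix are fine.

Your thumb is the likeliest cause, because many qPCR films need firm, even pressure to bond. Use the applicator or a stiff plastic card, with the plate in a support and its top dry. Make several hard passes in both directions, then run the edge around the whole perimeter. Hold the film down as you tear off the tabs, since that can lift a corner. Spin briefly and look for a complete contact ring around each well.

It's also possible that the new film bonds poorly, or that the plate warps or sits too low for the lid to press on it. Check that its profile and skirt suit your block and that the heated lid is on, usually at 105°C. To find out without spending reagents, cycle a properly sealed new plate with 10 µl of dyed water per well, then spin it and compare the edges with the middle. If it holds, rerun. If it leaks, try the old film on a new plate. Success then implicates the film, while another leak means going back to the old plates. If you need data today, use the old consumables, or keep samples out of the outer rows and columns.

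You can keep interior triplicates that have full volume, agree within about 0.3 cycles and, if you use SYBR, melt normally, provided the matching reference or target wells and controls also pass. Exclude rows A and H and any other low wells by position and volume, even where the Cq looks plausible. Rerun affected samples with all their genes together, plus two good samples to link the plates. If your standards or calibrator were on the edge, repeating the whole plate is simpler.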